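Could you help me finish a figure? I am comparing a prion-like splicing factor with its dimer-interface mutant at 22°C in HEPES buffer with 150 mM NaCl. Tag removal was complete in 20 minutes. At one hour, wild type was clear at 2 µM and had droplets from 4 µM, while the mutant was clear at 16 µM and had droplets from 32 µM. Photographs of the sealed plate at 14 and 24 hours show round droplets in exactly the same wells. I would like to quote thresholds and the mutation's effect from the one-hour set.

Most people would simply read the boundaries off the one-hour images, and here that is correct.

Such a reading fails when a weakly interacting construct takes 10 to 12 hours to condense after losing its tag, so that wells above its threshold still look empty. Your sealed plate had the same positive wells at 1, 14 and 24 hours, which shows that no such delay affects either boundary. You can go straight to the figure.

1. Plot each concentration as clear or containing droplets, and show the images on either side of each boundary.
2. Give the apparent thresholds as 2 to 4 µM for wild type and 16 to 32 µM for the mutant.
3. Describe the increase as roughly eightfold. Your concentration spacing allows anything from fourfold (16/4) to sixteenfold (32/2).
4. Put the time, temperature and buffer in the legend, and mention that the scores were unchanged at 24 hours.

Replicates of these two proteins under the same conditions can also be scored at one hour.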